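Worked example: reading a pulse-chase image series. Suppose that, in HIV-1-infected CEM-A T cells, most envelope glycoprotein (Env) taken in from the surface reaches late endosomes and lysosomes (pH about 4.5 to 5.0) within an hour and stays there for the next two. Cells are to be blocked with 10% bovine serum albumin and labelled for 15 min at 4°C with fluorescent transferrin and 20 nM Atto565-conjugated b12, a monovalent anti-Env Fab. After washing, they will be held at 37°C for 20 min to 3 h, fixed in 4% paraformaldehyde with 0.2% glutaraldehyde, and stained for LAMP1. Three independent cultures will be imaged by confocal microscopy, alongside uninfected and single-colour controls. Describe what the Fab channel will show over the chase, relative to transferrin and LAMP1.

The Fab signal will move from the cell surface into puncta that initially overlap partly with transferrin, then accumulate in LAMP1-positive compartments by about an hour and remain there through 3 h.

Labelling at 4°C largely confines both probes to the surface. On warming they enter early endosomes, giving the most overlap at the 20 min point. Transferrin then recycles and is released, so its signal fades substantially within roughly an hour, while Env continues to late endosomes and lysosomes. Uninfected cells should show transferrin uptake but little Fab.

Could acidity at pH 4.5 to 5.0 detach the Fab and mislead us? That would require freed probe to end up somewhere different from Env. Any Fab released at that pH has already been delivered to a late compartment, and it cannot cross the membrane, so it marks the same organelle in which Env stays. Atto565 also remains fluorescent in acid. Across the three cultures, Fab overlap with LAMP1 should therefore rise and plateau as its overlap with transferrin falls.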